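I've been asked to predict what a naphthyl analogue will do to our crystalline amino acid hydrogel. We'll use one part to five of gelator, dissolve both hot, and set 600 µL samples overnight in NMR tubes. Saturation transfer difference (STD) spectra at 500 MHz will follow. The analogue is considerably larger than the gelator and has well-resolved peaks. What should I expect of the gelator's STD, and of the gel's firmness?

My first thought is that the big molecule takes the gelator's sites, gelator STD drops, and the gel weakens. But that treats the host as a fixed object, when it is continually assembling from the solution around it. Anything built that way can gain material, lose it or admit a second ingredient, so one signal shrinking needn't mean that a place has been surrendered.

In our tubes, gelator STD could drop because more gelator is free. It could also drop because the analogue joins the fibres, which then probably release gelator more slowly. If I assume displacement, I could forecast weakening for a gel that gets firmer. Even a bulky molecule that visibly exchanges can be part of the network.

So I'll say that lower gelator STD is likely, but fits a stiffer, unchanged or softer gel. To choose, I'll integrate fully relaxed proton spectra against a coaxial standard once they stop changing, and take the solid fraction as 1 − visible/total concentration. The control gets the same gelator concentration. I'll also look for rigid analogue in wet gel by carbon-13 cross-polarisation magic angle spinning (CP/MAS). Analogue STD, broad analogue peaks and extra solid gelator would make stiffening plausible, while an analogue that stays in solution and raises dissolved gelator would point to softening. That is the prediction I'll take to the rheometer.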